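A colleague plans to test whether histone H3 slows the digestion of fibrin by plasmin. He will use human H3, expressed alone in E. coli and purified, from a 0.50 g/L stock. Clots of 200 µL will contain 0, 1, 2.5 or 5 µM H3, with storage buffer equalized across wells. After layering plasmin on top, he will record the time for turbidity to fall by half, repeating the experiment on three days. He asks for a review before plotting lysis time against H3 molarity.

The point to settle in a plan like this is whether the protein being dosed is all H3. Trouble arises when the arginine-rich calf thymus fraction, type VIII-S, stands in for it. That material is a blend in which tryptic LC-MS/MS finds mainly H4 and H2 variants and relatively little H3, so neither its whole mass nor its activity can be assigned to H3.

His protein is expressed alone in E. coli, which has no core histones to accompany it through purification. It can be dosed and named as H3, and the ordinary procedure applies.

1. Convert each target to mass concentration by multiplying µM by 15.3. The three doses are 15.3, 38.3 and 76.5 mg/L.

2. Calculate the stock volume as target concentration times 200 µL, divided by 500 mg/L. This gives 6.1, 15.3 and 30.6 µL per clot.

3. Bring every addition to 30.6 µL with storage buffer, and give the zero-dose wells 30.6 µL of buffer alone. This keeps salt and pH from changing with dose.

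4. Mix the additions with fibrinogen, clot all wells under identical conditions, and wait for a stable turbidity plateau.

5. Apply the same amount of plasmin to each clot. Measure the time until its blank-corrected turbidity reaches half of its own starting value, since the plateaus may differ between doses.

6. Average replicate wells within each day and treat the three days as the independent repeats. Plot lysis time against µM H3, showing the variation between days.

A reproducible lengthening with dose would support the conclusion that H3 slows plasmin digestion under these conditions. A flat curve would mean that he detected no effect up to 5 µM. He should run the experiment as planned and report the doses and any effect as those of recombinant H3.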